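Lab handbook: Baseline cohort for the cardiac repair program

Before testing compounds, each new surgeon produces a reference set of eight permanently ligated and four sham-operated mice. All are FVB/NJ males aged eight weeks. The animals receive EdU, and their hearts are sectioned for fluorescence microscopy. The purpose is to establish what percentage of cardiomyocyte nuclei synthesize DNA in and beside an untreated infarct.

1. **Dose on postoperative days 12, 13, 14 and 15.** Use 200 µg EdU intraperitoneally and harvest on day 17. EdU is available only briefly, and cardiomyocytes respond late, so dosing in week one loses about nine-tenths or more of the peak signal.

2. **Section five levels, 500 µm apart, from the suture.** One level may misrepresent the infarct.

3. **Run intronic Tnnt2 RNAscope before developing EdU.** Cytoplasmic markers invite false positives from neighboring cells.

4. **Score about 5,500 border and 1,300 infarct cardiomyocyte nuclei.** Only around 0.5% and 2% will label, so these totals give roughly 20% counting error.

5. **Calculate 100 × double-positive / all probe-positive nuclei per zone and mouse.** Pooling hides regional and animal differences. The value measures synthesis and cannot establish division.

6. **Confirm labeled interstitial cells and nearly negative sham and remote muscle.** These verify delivery and specificity.

7. **Recheck timing if muscle is negative or the model or treatment changes.** Evidence for these dates is sparse, so stagger four-day windows across three weeks with unchanged dose and harvest delay.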